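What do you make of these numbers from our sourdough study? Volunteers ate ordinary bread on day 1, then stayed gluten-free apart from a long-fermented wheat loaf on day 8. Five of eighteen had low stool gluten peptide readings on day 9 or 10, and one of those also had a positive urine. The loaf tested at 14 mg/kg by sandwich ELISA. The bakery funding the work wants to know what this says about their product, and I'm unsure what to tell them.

Tell them the results are inconclusive and don't support calling the loaf gluten-free or safe for coeliacs.

- Carryover from day 1 could explain the stools. Peptides can reappear at low levels a week or more after ordinary bread, even after negative days, though how often is uncertain. The timing fits either bread, so report these as indeterminate.
- Residual gluten in the loaf is also possible. A true 14 mg/kg is below the 20 mg/kg limit and supplies only 1.4 mg per 100 g, which should rarely be detectable, but sandwich ELISAs underestimate gluten fragmented by fermentation. Retest several loaves by competitive R5 ELISA, ideally with mass spectrometry.
- Dietary slips could also explain five positives, so check food diaries. The positive urine suggests fresh exposure, so see whether it came within a day of the loaf.

To settle it, run a blinded crossover against gluten-free bread, with supplied meals, confirmed negative baselines and, to be cautious, two gluten-free weeks before each loaf.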